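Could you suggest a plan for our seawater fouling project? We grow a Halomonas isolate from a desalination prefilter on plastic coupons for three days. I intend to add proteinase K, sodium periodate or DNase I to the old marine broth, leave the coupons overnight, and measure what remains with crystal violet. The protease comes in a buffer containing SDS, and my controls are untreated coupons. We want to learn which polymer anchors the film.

Plan for staining to move either way, because it reflects both retained biomass and dye bound per unit biomass. Protease and periodate can darken an established film, possibly by loosening it without detaching it. Keep the DNase arm: DNA may be the scaffold, and salty spent broth does not rule out activity. The evidence for this pattern is narrow, so establish it for your isolate.

1. Give each reagent a control containing its complete buffer, plus cell-free blanks. SDS can itself bind crystal violet.
2. Stain spare coupons at dosing, since overnight treatment may also affect continued development.
3. Photograph all coupons before dissolving the dye, looking for wider coverage.
4. Calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and use a two-sided test.

A ratio below one implicates the target in building or retaining the film. Near one, confirm reagent activity in spent broth before concluding anything. Above one, count attached cells. Equal or lower counts point to altered dye binding, while higher counts suggest growth or better retention during washing.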